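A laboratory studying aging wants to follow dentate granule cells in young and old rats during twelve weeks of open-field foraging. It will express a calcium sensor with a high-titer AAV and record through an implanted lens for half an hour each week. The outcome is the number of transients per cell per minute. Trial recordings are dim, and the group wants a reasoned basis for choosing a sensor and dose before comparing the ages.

A transient is counted only when a cell fires and the sensor reveals it. A slow, sensitive sensor reveals more, but it may also alter the firing. In mice, heavy granule cell expression of GCaMP6s or jGCaMP8s can produce generalized seizures, mostly six to eight weeks after injection, whereas GCaMP6f hardly ever does.

The measured age difference thus combines the real difference with any difference in how the two ages respond to the sensor. Giving both groups the same virus need not cancel that second term, so it must be kept small from the outset.

Begin with GCaMP6f despite the dim images. Try several dilutions in lens-implanted rats of both ages for twelve weeks, and use the lowest that permits event detection. Half an hour samples only about 0.3% of a week, so add 24–48 hours of weekly EEG, EMG and video, including GFP controls. Report and separately analyze any rat that seizes.

The mouse evidence is modest and its extension to rats is an inference, which this pilot lets you test.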